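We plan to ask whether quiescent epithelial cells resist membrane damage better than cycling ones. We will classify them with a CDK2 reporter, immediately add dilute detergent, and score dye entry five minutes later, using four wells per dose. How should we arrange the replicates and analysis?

Grouping before treatment can merge cells that go on to behave differently, which shrinks an effect. Counting all the holes cells digest in gelatin likewise understates a change concentrated in the distant ones. In survival assays lasting days, the mixture arises because stressed cycling cells become quiescent and survive better, masking protection.

That transition takes hours, however, and your measurement ends in five minutes. Your groups will still be what their labels say.

Use the ordinary two-group comparison. Calculate the dye-positive fraction of quiescent and cycling cells within each well, and average the differences across the four wells. Repeat with at least three independent cultures, and report the mean difference and confidence interval at each dose, counting cultures as your replicates.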